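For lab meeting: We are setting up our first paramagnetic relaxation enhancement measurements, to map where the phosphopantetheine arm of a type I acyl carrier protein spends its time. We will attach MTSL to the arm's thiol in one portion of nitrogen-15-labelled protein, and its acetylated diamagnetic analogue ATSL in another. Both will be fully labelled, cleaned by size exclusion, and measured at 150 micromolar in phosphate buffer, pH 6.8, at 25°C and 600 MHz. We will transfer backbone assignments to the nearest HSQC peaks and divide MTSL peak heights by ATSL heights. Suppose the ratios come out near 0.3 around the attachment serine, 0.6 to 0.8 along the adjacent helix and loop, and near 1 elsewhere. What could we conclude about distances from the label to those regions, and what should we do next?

It is tempting to read 0.3 as close, 0.6 to 0.8 as farther, and 1 as distant, so let's see how much of that survives. Full labelling and size exclusion deal with unlabelled protein and free nitroxide. Collisions between proteins are possible at 150 micromolar, but a patch centred on the attachment site, with no loss elsewhere, favours an intramolecular effect.

The harder issue is our denominator. ATSL replaces the nitroxide oxygen with an acetyl group, and we are putting that difference exactly where a carrier protein holds its cargo. The two labels could dock differently, changing shifts and exchange broadening in the very regions we care about. Our height ratios would then mix paramagnetic relaxation with different underlying linewidths, and nearest-peak assignment could pair the wrong residues. Ratios near 1 elsewhere would not reveal this. Type I carriers often sequester cargo only weakly, but that does not exclude surface contacts.

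Even with a perfect reference, the arm moves, and relaxation is weighted by the inverse sixth power of distance. A brief close visit can look like permanent residence farther away, so these ratios give neither single distances nor occupancies.

We should therefore read the pattern as provisional evidence that the label approaches the serine region and adjacent helix and loop, without deriving distance restraints or assuming the native arm does likewise.

Next, we should reduce the MTSL sample itself with pH-matched ascorbate, which spares the disulfide, and record it again once the peaks stop recovering. Overlaying that spectrum with ATSL and unmodified holo protein will show whether either label perturbs peak positions or widths, and we can recalculate the ratios against the closer, reduced reference. We can be fairly confident the effect near the serine will survive, but much less sure of the helix and loop until that comparison is in.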